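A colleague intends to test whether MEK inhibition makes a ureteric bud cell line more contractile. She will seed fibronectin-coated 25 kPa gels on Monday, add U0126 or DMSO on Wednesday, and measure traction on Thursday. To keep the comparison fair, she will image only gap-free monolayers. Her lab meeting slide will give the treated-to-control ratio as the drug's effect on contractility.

The ratio will mislead her. In this system, controls pull nearly three times harder at about 80% confluence than at 100%, while U0126-treated cells show no detectable difference. The drug therefore comes out above control in closed sheets and below it in nearly closed ones. She should add a lighter seeding of both groups on Monday, so that all four conditions are ready on Thursday with equal drug exposure. The slide should show four absolute tractions, making clear which group moves, and state the drug's effect at each coverage.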